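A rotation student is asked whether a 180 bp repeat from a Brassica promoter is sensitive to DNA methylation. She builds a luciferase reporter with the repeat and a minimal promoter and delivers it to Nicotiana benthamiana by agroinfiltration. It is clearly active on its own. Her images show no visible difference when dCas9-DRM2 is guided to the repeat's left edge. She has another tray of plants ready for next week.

**1. Why can she not yet call the repeat insensitive?**

She has not shown that its methylation changed. The plant may have methylated the T-DNA already, which could erase the whole response to DRM2. That explanation has only slender support, and poor editing is also possible, so she should bisulfite sequence reporters from targeted and scrambled patches.

**2. How should she use the next tray?**

Above all, she should add the demethylase dCas9-TET1. Left, central, right and scrambled guides go in separate patches, since position can decide success. Dead TET1 and bare dCas9 expose binding effects, while promoter-only and methylation-independent reporters check specificity. For each leaf, she divides active TET1's targeting/scrambled ratio by dead TET1's, then tests the logarithms against zero across plants. Negative values mean methylation sustains activity, and positive values mean it suppresses activity.

**3. Where can she test added methylation if the leaf is saturated?**

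Budding yeast offers an unmethylated background. She can integrate the repeat before an aureobasidin A resistance gene, express dCas9-MQ1(Q147L), and compare growth with targeting and scrambled guides across at least eight colonies. Methylation inhibitors should reverse a real effect. No effect leaves the plant question open.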